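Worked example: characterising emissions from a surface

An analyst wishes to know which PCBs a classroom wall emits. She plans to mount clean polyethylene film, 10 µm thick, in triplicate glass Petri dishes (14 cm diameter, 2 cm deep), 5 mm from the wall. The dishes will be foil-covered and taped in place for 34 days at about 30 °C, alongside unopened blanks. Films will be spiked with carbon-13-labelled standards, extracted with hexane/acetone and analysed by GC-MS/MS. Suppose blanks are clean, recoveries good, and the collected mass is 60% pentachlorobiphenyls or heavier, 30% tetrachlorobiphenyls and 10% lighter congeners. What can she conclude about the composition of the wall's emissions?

I'll go through what each part does to the PCBs. The foil keeps out light, and the glass and tape may take up a little material, though probably too little to reshape the profile. The labelled standards correct extraction and evaporation losses, but they go in afterwards, so they say nothing about what happened on the wall.

The polyethylene is meant to be a sink, but it also releases PCBs as it fills, and 10 µm gives little capacity. Collected mass tracks emission only while the film is far from equilibrium. With a diffusivity in air of roughly 0.05 cm²/s across 5 mm, transfer is about 0.1 cm/s, or 90 m a day. The equilibration time is film thickness times the polyethylene-air partition coefficient, divided by that velocity.

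At 30 °C, I'd take rough coefficients of 10⁷ for the lighter congeners, 10⁸ for tetrachlorobiphenyls and approaching 10⁹ or above for the heavier ones. These give about a day, ten days, and a few months or more. Over 34 days, then, the light congeners stop accumulating almost at once, the tetrachlorobiphenyls largely level off, and only the heavy ones keep collecting. The light fraction could be understated tenfold or more and the tetrachlorobiphenyls roughly threefold. That is enough to reverse the ranking, with blanks and recoveries still looking perfect.

So I don't think she can conclude that the emissions are 60% pentachlorinated or heavier. She has identified congeners that the wall releases, but the percentages describe the film. The real emissions are very likely much lighter, and could well be dominated by congeners with four or fewer chlorines. To get the composition, she should use a higher-capacity sink such as polyurethane foam, or run a time series starting within hours and use each congener's linear uptake period.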